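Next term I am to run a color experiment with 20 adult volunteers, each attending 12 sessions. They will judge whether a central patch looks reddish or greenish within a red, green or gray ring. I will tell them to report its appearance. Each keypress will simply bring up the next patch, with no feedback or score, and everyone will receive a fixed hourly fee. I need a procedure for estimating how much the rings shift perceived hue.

Repeated two-choice sessions with a biasing context make me think about what the task might teach. Simulated reward learners with a criterion for each context move those criteria when payoffs contradict their perception. Rewarding the physical stimulus wipes out their measured bias, and paying ambiguous trials randomly, always or never reduces it. The same process is the leading explanation for the fading illusions sometimes seen in monkeys. With a rewarded animal whose bias was falling, I would try a reward boundary that followed its estimated perceptual bias.

All of that requires an outcome to learn from. My volunteers get their task from verbal instructions, never hear whether they were right, and earn the same amount whichever key they press. No reward signal pushes their criteria against the rings, and there is no reward boundary to place.

The ordinary procedure will do.

1. I will give everyone the same appearance instructions at each visit and keep practice trials free of feedback too.

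2. I will choose patch colors running from clearly greenish to clearly reddish, so that each curve is well constrained at both ends.

3. I will shuffle colors and rings within sessions, so that a general preference for one key affects the gray baseline as well.

4. After collection, I will fit each person's responses for each ring with Pr(reddish) = λ1 + (1 − λ1 − λ2)Φ((x − μ)/S). Here x is position on the green-to-red axis, Φ is the cumulative normal, μ is the midpoint, S is noise, and λ1 and λ2 are lapse rates.

5. I will subtract the gray-ring midpoint from each colored-ring midpoint, removing any bias common to the conditions, and summarize those differences across volunteers with confidence intervals.

I will run the 12 sessions as designed and report the midpoint differences as the rings' effect on hue.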